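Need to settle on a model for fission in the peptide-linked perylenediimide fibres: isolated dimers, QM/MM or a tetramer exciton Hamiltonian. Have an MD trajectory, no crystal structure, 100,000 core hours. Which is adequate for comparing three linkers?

I'd use dimers sampled from the MD trajectory with electrostatic QM/MM embedding. The linkers probably act mainly by changing the packing, and fission couplings vary sharply with sub-ångström slips, so sampling matters more than cluster size. Embedding adds little cost and captures the peptide's effect on the charge-transfer states that mediate fission.

You need a trajectory for each linker, ideally three independent runs. Take about 200 decorrelated neighbouring pairs per linker from the fibre interior. In the QM region, keep the cores, at least the first two carbons of each linker in their MD orientation, and any further stretch lying over the partner's π core. Hydrogen or methyl caps lose such contacts, which can change couplings even when excitation energies are unaffected. The length needed for peptides is uncertain, so check couplings against longer fragments on a few pairs per linker.

Replace force-field bond lengths by fitting an optimised monomer onto each core, provided core twisting is similar across linkers. Calculate diabatic singlet, charge-transfer and triplet-pair energies and couplings using CASSCF(4,4)/def2-SVP, with energies corrected against multistate perturbation theory on a subset. At an allowance of 50 core hours per pair, that costs 30,000, but time ten pairs first.

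Compare mean squared effective couplings and distributions of relative rates, with errors from the independent runs. Avoid averaged geometries, since a few favourable pairs may dominate. Fission in perylenediimides is close to thermoneutral or slightly uphill, so check that the ranking survives shifting the triplet-pair energy by 0.1 eV and the charge-transfer energies by 0.2 eV.

Isolated dimers are adequate if about 30 pairs per linker give similar results without the charges. A tetramer Hamiltonian becomes worthwhile if you need triplet separation, or if excitonic coupling exceeds the site disorder, and you can build it largely from the same dimer data.

Without a crystal structure, the packing is your largest uncertainty. Before production, check that it reproduces the measured vibronic absorption ratio and the sign of the circular dichroism.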